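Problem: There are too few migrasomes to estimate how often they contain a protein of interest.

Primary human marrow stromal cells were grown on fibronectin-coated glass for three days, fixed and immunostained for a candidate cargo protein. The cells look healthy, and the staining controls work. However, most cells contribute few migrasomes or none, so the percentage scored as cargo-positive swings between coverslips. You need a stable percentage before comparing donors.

Likely cause: The percentage rests on too few objects, and the coating is the first thing to change. Fibronectin is usually chosen to support crawling, yet these cells also form migrasomes when they remain in place and their edges recede. On fibronectin, expect only roughly a third of cells to carry any, and adding more of it is unlikely to help. Poly-L-lysine can raise the number per cell, probably by fastening fibres more securely.

Remedy:

1. Switch to poly-L-lysine at 5 µg/cm². Calculate the solution as µg/mL = 5 × wetted area in cm² ÷ volume in mL. A 1 cm² well receiving 0.2 mL needs 25 µg/mL.
2. Plate passage 3–5 cells in low-glucose DMEM containing 10% fetal calf serum, far enough apart to assign every fibre to one cell.
3. Bring paraformaldehyde fixation forward to about 24 hours. By day three, more migrasomes may have detached.
4. Add fluorescent wheat germ agglutinin before permeabilising for the cargo antibody. Verify identity in a subset with TSPAN4, since other membranes also stain.
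5. Image the complete surroundings of each cell. Using the membrane channel alone, mark small triangular and larger round migrasomes along fibres, at forks and at ends. List free ones separately.
6. Divide the number of cargo-positive attached migrasomes by all attached migrasomes in each replicate.

Verification: The coating advantage is not broadly established, so include fibronectin at 5 µg/cm² in three independent runs. In each, compare median counts from over 50 cells, and use over 150 cells to score the shares with fibres and with migrasomes. Adopt the surface with consistently higher counts for every donor.

Limit: Cargo may differ between surfaces. If your conclusion concerns migrating cells or a physiological matrix, use fibronectin or laminin-411 and image more cells.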